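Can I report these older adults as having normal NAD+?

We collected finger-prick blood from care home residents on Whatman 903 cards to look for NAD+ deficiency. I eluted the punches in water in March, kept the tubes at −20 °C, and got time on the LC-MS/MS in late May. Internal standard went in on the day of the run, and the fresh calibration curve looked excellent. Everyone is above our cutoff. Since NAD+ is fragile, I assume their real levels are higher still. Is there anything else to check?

You cannot rule out deficiency with these tubes. NAD+ does fall on the card, but in a frozen water eluate it can climb two- to threefold, probably because surviving enzymes make it from related metabolites.

Your reading is roughly true concentration × card retention × uncorrected recovery × change in the eluate. Suppose a resident has 12 µM, you recover 70% overall, and the eluate rises 2.5-fold. You would report 21 µM. Fresh calibrators, internal standard or solvent added now cannot reverse that, and the rise is too variable to divide out.

Collect again, unless you have spare spots whose storage is validated. Use guanidinium-coated cards such as DMPK-B, refrigerate them and extract promptly in water containing labelled standard. Then inject at once, or add two volumes of acetonitrile (67% final) before freezing. Either the coating or the solvent prevents the rise.

The evidence is thin, especially for deficient people, so test card and extract storage separately over your real delays, including donors with low NAD+. Require 100 × stored/initial to stay within 85–115%, and check against paired, immediately extracted blood near your cutoff.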